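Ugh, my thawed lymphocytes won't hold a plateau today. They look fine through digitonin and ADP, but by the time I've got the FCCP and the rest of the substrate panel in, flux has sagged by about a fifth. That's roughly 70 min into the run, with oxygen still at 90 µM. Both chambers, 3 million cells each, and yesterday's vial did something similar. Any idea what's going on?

My best bet is too much FCCP, which can inhibit respiration progressively, although thawed cells may also be fading over such a long run. Oxygen isn't limiting at 90 µM.

If your panel includes octanoylcarnitine, see whether the drop starts at that injection, since 0.5 mM can lower uncoupled flux in PBMCs. If so, confirm against a vehicle injection, then read maximal capacity without it and measure fatty acid oxidation in the other chamber before uncoupling.

Otherwise, the quickest test is to run both chambers with ADP and all substrates except octanoylcarnitine, but give FCCP to only one. If only that chamber sags, blame the uncoupler. If both do, add 10 µM cytochrome c.

1. If FCCP is responsible, titrate in 0.1 to 0.25 µM steps and stop as soon as flux no longer rises. Add it after the substrates if your design allows, to shorten exposure.
2. If cytochrome c restores flux, the outer membrane is leaking from thawing or excess digitonin. Retitrate digitonin on thawed cells, use the lowest effective dose, and routinely add cytochrome c just after ADP.
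3. If cytochrome c does nothing, try another 1 to 2 mM ADP and 5 mM fresh pyruvate. Recovery points to a weak stock or low dose, while no response suggests the preparation is ageing.

If the sag persists, split the panel between chambers so each finishes within about 45 minutes, with one shared state for comparison. Resting the cells for an hour or two in warm complete medium after thawing may also help.

Today's readings through ADP are probably usable, but flag the later ones as underestimates.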